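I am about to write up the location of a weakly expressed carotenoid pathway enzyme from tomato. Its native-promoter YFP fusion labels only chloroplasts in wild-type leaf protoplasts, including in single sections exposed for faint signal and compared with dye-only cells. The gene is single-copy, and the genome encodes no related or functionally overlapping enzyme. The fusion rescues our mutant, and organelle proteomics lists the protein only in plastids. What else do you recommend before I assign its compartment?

Go ahead and assign it to chloroplasts. Wild-type imaging can miss a compartment when a scarce protein shares its function with a more abundant paralog, and that situation calls for imaging in the paralog's knockout. Your gene has no such relative, so there is nothing to knock out.

Confirm the pattern in independent protoplast preparations, show overlap with chlorophyll fluorescence in single sections, and record the fraction of positive cells. Then report the location with the promoter and cell type, citing the rescue and the proteomics as support.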